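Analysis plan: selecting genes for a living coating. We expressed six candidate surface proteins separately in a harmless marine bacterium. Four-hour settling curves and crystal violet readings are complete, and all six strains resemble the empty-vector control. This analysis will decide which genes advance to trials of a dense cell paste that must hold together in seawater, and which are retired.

Measure pellet dispersal before retiring any gene. Settling and staining can miss cohesion between packed cells, which the paste needs.

We will centrifuge 5 mL per strain (OD600 0.5, 3,200 × g, 5 minutes), leave pellet and supernatant undisturbed, and roll at 33 rpm. We will read OD600 near the top at 0, 30, 45, 60, 90 and 120 minutes. These lightly tested settings will be adjusted until the control disperses gradually.

Areas under the curves from three independent experiments will undergo ANOVA with Tukey's test. Genes giving smaller areas than the control will advance.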